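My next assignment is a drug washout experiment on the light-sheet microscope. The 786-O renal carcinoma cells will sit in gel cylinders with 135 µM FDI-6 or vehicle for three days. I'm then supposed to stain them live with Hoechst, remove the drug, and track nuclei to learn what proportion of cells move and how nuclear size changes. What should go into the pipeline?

I should match nuclei to cell bodies before starting any tracks. After this treatment, about half of 786-O cells in gels have no nucleus visible with live Hoechst, so a nuclear tracker would describe only the remainder.

I'll give spare cylinders 2 µM calcein-AM for live bodies and 4 µM ethidium homodimer-1 for dead cells over 30 minutes, including 5 µg/mL Hoechst 33342 for the last 8. Then I'll scroll through about 100 treated and 100 vehicle cells with transmitted light overlaid.

If only treated bodies lack signal at equivalent depths, my first attempt will be to detect calcein bodies, keeping thin, protruding ones. That is an experiment in itself, so I'll compare it with blinded hand counts. Nuclear sizes will go out with the undetectable and fragmented fractions.

My labmate asks, "Why do they disappear, and would knowing change your plan?" The nuclei could be disintegrating, or the drug could be dimming Hoechst or limiting its entry. The tracker misses cells either way, so the overlay stays. I'll also wash, fix and permeabilize the spares and apply a far-red DNA dye. If nuclei appear, I'll use that for endpoint measurements. If they stay undetectable while controls stain, I'll report nuclear loss and test viability separately.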